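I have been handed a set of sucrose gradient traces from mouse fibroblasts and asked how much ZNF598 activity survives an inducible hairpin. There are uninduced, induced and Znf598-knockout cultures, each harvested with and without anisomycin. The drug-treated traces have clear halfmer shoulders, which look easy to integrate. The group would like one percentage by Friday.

Those shoulders tempt me, but anisomycin produces halfmers even in human ZNF598 knockouts, so scoring them could understate inhibition. I need the shift from polysomes into both 60S and 80S, which ZNF598 loss suppresses. I will express all three as fractions of total ribosomal absorbance and take Δ as drug-treated minus untreated. Inhibition is then 100 × (Δuninduced − Δinduced)/(Δuninduced − Δknockout), averaged over measurements whose controls separate well beyond noise. Halfmers get their own column. Since the evidence comes from one human line, I will first check that our mouse knockout keeps more polysomes and gains less 60S and 80S.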